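Why stop feeding a fish to see its fat? I've been reading that cholesterol-fed zebrafish larvae develop dark, fatty livers, but consistently so only after about two days without food. Fasting possibly shifts fat into the liver. If I scored fed larvae, I'd miss responders.

Stress granules, the RNA and protein clumps of stressed cells, pose a related problem. Splicing inhibitors suppress them, yet resting cells have almost none to lose, so suppression shows only when a stressor is added. In each case, the conditions have to draw a response out before it can be compared.

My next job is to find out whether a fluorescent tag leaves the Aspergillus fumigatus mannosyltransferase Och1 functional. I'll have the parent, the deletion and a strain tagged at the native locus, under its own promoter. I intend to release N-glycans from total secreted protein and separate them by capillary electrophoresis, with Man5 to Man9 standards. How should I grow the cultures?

I'd be judging an ability by its output, under conditions that I choose. If those never elicit the output, working and broken versions look alike. My parent could be the fed larva or the resting cell, with nothing to show. I might approve a dead fusion because it matches the parent, or discard a good one because it matches the deletion.

My reading might suggest starving the fungus, but that doesn't transfer. Wild-type A. fumigatus makes detectable Och1-dependent glycans in rich Sabouraud broth and not in minimal medium, probably because expression differs.

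So I'll use both media, for three days at 37 °C, with one broth batch and an uninoculated blank. I'll add tagged and untagged och1 under the constitutive gpdA promoter to separate disuse from inactivity, remembering that overexpression could conceal partial damage. The native fusion passes only if it gives the Sabouraud peaks found in the parent and absent from both deletion and blank.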